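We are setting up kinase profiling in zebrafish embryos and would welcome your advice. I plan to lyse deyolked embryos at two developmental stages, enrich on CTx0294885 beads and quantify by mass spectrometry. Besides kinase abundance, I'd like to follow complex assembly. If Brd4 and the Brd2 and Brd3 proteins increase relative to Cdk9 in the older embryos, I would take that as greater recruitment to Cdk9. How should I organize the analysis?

That ratio reports recruitment only if Cdk9 is what holds these proteins on the beads, so test that first. Several dissimilar kinase ligands enrich the BET family together. The clearest case is LY294002 in human HL60 extracts, and it binds BRD4's first bromodomain itself. CTx0294885 gives weaker, less certain enrichment, and whether it occupies bromodomains is unproven. In fish, treat this as a starting hypothesis.

1. At each stage, divide a single lysate among ligand-free beads and CTx0294885 beads with vehicle, saturating JQ1 or MgATP.
2. Quantify each BET protein and Cdk9, and confirm enrichment over the ligand-free sample.
3. See whether JQ1 removes the BET proteins while leaving Cdk9, and whether they persist when MgATP removes Cdk9. That pattern supports direct binding, in which case a rising ratio could simply reflect more BET protein.
4. If Brd4 resists JQ1, add a selective CDK9 inhibitor. Loss of both proteins supports your partner interpretation.

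For now, mark the BET proteins as putative direct binders, possibly captured indirectly, and leave them out of the assembly analysis.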